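**Handout: Makers and receivers**

How can a cell that secretes nothing test positive for secretion? Immunologists place single cells in nanovials, open particles that trap released antibody. While these are loaded together, antibody from active cells drifts into the particles of inactive ones. In general, a signal that survives a journey makes production look more widespread than it is.

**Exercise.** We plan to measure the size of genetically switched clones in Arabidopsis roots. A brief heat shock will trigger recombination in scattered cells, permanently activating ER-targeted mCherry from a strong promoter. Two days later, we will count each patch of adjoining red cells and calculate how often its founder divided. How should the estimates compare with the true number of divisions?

**Solution.** The switched cells are the secretors, their unswitched neighbours are the inactive cells, and plasmodesmata provide the connection. Patches are likely to be larger than the clones, so division will be overestimated. Unlike stray antibody, this label never passes through the medium, where a blocker could intercept it.

Despite its targeting signals, the construct can also yield free mCherry, small enough to move from cell to cell. Each clone can then acquire a reproducible, fading fringe that looks like weak expression. There is no established brightness cutoff for removing it.

Instead, examine the edge of each patch in thin confocal sections through nuclei, using high magnification and an exposure suited to the faintest cells. Count cells with a fluorescent ER network and a ring around a dark nucleus as clone members. Exclude, and report separately, those showing only nuclear and cytoplasmic fluorescence. For a new construct, prefer ER-targeted CFP, which stays within such clones.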